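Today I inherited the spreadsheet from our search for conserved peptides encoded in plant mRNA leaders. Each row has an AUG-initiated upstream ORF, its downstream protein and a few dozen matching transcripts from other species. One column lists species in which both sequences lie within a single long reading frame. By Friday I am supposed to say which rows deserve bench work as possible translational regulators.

A true regulatory uORF can appear joined to its main ORF in roughly a quarter of homologous transcripts, even in distantly related plants. If I delete every row with entries in that column, I risk losing real regulators.

I need proportions instead: joined transcripts divided by joined plus separate, with at least ten altogether. I will score established regulators alongside ours, confirm that the plant cutoff of 0.3 keeps them, and shelve rows at or above it. Rows just underneath remain undecided and eligible for assays. Passing alone proves no function.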